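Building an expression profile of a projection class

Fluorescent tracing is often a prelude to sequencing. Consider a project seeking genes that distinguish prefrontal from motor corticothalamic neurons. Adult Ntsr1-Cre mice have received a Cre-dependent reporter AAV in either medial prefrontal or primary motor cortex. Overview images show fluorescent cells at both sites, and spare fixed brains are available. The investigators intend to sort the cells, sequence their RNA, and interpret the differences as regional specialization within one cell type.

This comparison requires the driver to select the same class of neuron in both places. Ntsr1-Cre labels layer 6 corticothalamic cells in motor cortex, but its prefrontal behavior varies among laboratories. In GN220 mice, the label can skip layer 6 and mark relatively few layer 5a neurons with dense projections to nucleus accumbens. In a line listed as GN209, it marks largely layer 6 corticothalamic neurons, with a scattering in layer 5. Under the first pattern, differences between cell classes would be mistaken for differences between regions.

The evidence is limited, and the role of founder line is untested. Establish the anatomy locally before sorting.

1. Document which founder line the colony carries.
2. Immunostain the reporter in the spare brains to reveal faint cells and fine axons.
3. Assign each labeled cell a layer. Calbindin defines layer 2/3, Ctip2 defines 5b and 6, and the interval between them is 5a. FoxP2 defines layer 6. Locate prelimbic cortex by the scarcity of parvalbumin in layer 2/3.
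4. Examine the motor injections as controls. Ordinary layer 6 labeling suggests that the animals and virus are sound.
5. Survey one section every 300 micrometers throughout the brain, always imaging accumbens as well as thalamus. Use calbindin to bound accumbens and tyrosine hydroxylase to bound the ventral tegmental area.
6. Measure axon length per imaged volume and express targets as within-animal ratios. Interpret missing thalamic axons only after counting labeled cells.
7. Trace retrogradely from thalamus and accumbens, since marker expression does not prove a destination.

The layer assignment and the two target regions carry most of the decision. A predominantly layer 6, thalamus-projecting population supports sequencing, with allowance for layer 5 contamination. A layer 5a population calls for a new strategy, such as FoxP2-Cre combined with retrograde labeling from thalamus. In neither case does the reporter prove that the cells express endogenous Ntsr1.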